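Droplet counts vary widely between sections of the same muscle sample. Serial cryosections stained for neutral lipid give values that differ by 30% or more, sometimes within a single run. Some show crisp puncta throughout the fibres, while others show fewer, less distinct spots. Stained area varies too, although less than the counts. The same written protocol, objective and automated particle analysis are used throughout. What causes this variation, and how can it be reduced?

My best bet is that droplets are merging or being lost during handling before fixation, with focus the next suspect. Counts varying more than area suggests that neighbouring spots are running together, physically or optically.

To distinguish these, take a short z-stack of a good and a poor section. If crisp puncta appear, the problem is imaging. If not, compare adjacent sections fixed immediately or after 15 and 60 minutes of drying.

1. Drying and thawing disrupt droplets, and the first sections cut often wait longest. Fix each immediately in 4% methanol-free formaldehyde for 15 minutes, and avoid refreezing slides.
2. Focus or thickness differences blur small droplets together. Image at a fixed depth, preferably by confocal, and discard the first sections after each cutting pause.
3. Solvents and detergent can fuse or extract droplets. Minimise Triton, and replace alcohol-based Oil Red O, if used, with BODIPY 493/503 at 1 µg/mL. Mount in aqueous medium without pressing, and image within a day.
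4. Thresholding amplifies small brightness differences. Subtract background, split touching spots and inspect the overlays.

Compare the same fibres across sections, since type I fibres usually hold considerably more lipid. If counts remain unstable, report area fraction averaged over three sections, with a reference muscle in every run.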